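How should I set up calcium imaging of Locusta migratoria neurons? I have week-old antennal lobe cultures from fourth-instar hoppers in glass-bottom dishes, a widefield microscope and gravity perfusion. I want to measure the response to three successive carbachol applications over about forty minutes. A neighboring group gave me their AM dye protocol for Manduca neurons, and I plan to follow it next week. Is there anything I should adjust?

The choice of dye matters most. Several standard AM indicators are quickly sequestered and extruded by cultured locust neurons, so a good Manduca protocol may give you faint, shrinking peaks that resemble unhealthy cells. Software cannot recover those responses.

Begin with Cal-520 AM. After a 10-minute wash in L15 plus 10 mM HEPES (pH 7.3), give the cells 8 µM dye in that medium for 90 minutes at 30 °C.

Then do a forty-minute rehearsal. You want an even glow without bright specks, and fields you have not illuminated should stay bright. Add the ionophore calcimycin (5 µM) at the beginning in a few dishes and at the end in others. Because it skips the receptors, a small response suggests poor reporting, and a smaller late one suggests poor retention. Rehearse the borrowed dye too if you hope to use it, as loss rates have not been established.

In real runs, add calcimycin last. Subtract background, and report each carbachol-evoked rise in ΔF/F as a percentage of that cell's calcimycin peak ΔF/F.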